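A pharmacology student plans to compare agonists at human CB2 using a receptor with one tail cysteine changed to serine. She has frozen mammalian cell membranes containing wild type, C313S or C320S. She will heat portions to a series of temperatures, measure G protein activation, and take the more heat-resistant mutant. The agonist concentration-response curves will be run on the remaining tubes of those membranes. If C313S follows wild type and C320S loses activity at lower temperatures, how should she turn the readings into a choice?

Begin with what produces a reading. The signal from a tube is background plus the G protein activation driven by working receptor. Within the assay's linear range, S = B + aN, where B is background, N is the amount of working receptor and a is the signal per unit of receptor.

Heating for a fixed time at temperature T leaves a fraction f(T) of the receptor working, so S(T) = B + aNf(T). An unheated portion gives S₀ = B + aN. Subtracting background and dividing gives

f(T) = [S(T) − B] / [S₀ − B].

Both a and N cancel, so a mutant earns no credit merely for expressing well. The temperature at which f falls to one half is its apparent melting temperature.

The receptor's surroundings during heating do not cancel, and this matters when a construct is selected in membranes and then purified. CB2 C313S, which lacks the palmitoylated cysteine, resembles wild type in membranes but is strongly destabilized in Façade-TEG with cholesteryl hemisuccinate. C320S is the weaker mutant in membranes, yet loses little stability in that detergent. Someone preparing purified receptor would have to rank the two in the final detergent.

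This student's agonist curves will come from the very membranes she is ranking. The receptor never enters detergent, so f(T) describes the material she will use, and her planned procedure applies.

1. Divide each preparation into replicate portions under identical buffer and ligand conditions, and keep some on ice.
2. Heat the others for equal times across the temperature series, and then chill them.
3. Measure G protein activation, using membranes without receptor for background.
4. Calculate f(T) and find each curve's midpoint.
5. Compare the midpoints with wild type and with each other, judging differences against replicate scatter.

With C313S tracking wild type and C320S clearly below it, she should run her agonist curves on the C313S membranes.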